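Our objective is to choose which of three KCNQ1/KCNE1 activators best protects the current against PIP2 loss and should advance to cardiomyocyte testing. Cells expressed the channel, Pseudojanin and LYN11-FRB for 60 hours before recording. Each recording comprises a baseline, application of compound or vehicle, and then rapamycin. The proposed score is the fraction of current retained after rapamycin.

These channels spent 60 hours alongside a phosphatase that is active without rapamycin. Their current may have largely vanished beforehand, leaving an unresponsive remnant that mimics protection.

Before scoring, we will record matched dead-Pseudojanin-plus-anchor cells, retaining all fluorescent cells regardless of amplitude. Using equally timed baselines preceding either drug, prior loss equals 1 − (mean active current density / mean dead current density). Such suppression is not seen everywhere, so the analyst must test for it here. If densities match, scoring proceeds. Otherwise, we will report the loss and repeat the ranking with a voltage-sensitive phosphatase.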